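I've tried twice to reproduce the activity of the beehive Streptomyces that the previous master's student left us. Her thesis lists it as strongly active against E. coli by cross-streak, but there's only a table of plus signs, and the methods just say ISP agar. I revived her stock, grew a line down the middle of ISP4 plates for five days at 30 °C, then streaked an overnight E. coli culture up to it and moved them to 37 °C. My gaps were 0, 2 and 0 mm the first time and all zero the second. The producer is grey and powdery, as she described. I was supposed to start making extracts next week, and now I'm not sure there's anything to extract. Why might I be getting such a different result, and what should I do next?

My best bet is the medium. "ISP agar" could well mean ISP2, which is much richer than ISP4, and Streptomyces can sporulate happily without making antibiotic. Treat your lone 2 mm gap as negative for now.

In order, I would suspect:

1. She used another medium. Check her notebook or ask her, and compare ISP2 with ISP4.
2. Five days is too short. Try seven and ten days at 28 to 30 °C.
3. Your E. coli is too dense or less sensitive. Dilute it to 0.5 McFarland, swab it evenly and use her strain if possible.
4. The stock is mixed or has lost production. Test several single colonies from the oldest vial.

Run both media at both ages in duplicate, with diluted E. coli, B. subtilis and producer-free controls. B. subtilis is often more sensitive, so inhibition of it alone would show that something is being made. Compare each whole streak with its control before calling it negative, since an indicator can sometimes grow beside the producer yet be inhibited farther out. That is a long shot here, but check any old plates or photographs too.

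Delay bulk extraction by about two weeks, but inoculate spare lawns now. Plugs cut from these and placed on freshly seeded indicator plates give an overnight answer, and you can extract whichever agar is active, since production may not carry over to broth. If everything is negative, try oatmeal or soy flour mannitol agar and one small, concentrated ethyl acetate extract with a solvent control before discussing a change of strain with your supervisor.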